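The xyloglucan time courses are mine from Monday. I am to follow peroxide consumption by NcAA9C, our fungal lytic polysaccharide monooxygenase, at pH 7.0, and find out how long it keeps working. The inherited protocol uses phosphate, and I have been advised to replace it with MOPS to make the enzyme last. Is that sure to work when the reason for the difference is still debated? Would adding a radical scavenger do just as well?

Yes, I can rely on the switch for this enzyme, substrate and pH. NcAA9C lasts longer in MOPS, and ascorbate reduces its copper about ten times faster than in phosphate. Those benefits hold whichever explanation is right. I should not expect a steeper start, because the initial rate on abundant xyloglucan is the same in both. A quick rate comparison would wrongly tell me that nothing had improved.

The scavenger is a weaker bet. Phosphate may shorten the lifetime because it scavenges hydroxyl radicals less well than organic buffers, but trace-metal chemistry could also explain it, in which case a scavenger might not help.

A longer life is still finite, so I need whole progress curves. If one flattens early, I will add fresh enzyme, and renewed consumption will show inactivation rather than exhausted reagents.

On Monday I will set up the electrode with 50 mM MOPS at pH 7.0 and 0.1 M KCl, and run 50 nM enzyme with 4 g/L xyloglucan, 100 µM H2O2 and 100 µM ascorbate.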